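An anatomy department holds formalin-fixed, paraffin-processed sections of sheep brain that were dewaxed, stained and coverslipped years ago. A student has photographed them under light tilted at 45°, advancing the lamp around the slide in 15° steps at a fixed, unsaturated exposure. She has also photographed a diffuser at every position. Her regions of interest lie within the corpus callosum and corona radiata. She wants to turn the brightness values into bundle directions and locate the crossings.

Calculate directions from the opposing brightness peaks in the scans already taken. Scattering arises at refractive index differences. Removing paraffin leaves too little signal in gray matter, and staining only partly repairs that, which is the reason to scan cortex in wax. Both regions here are white matter, which remains measurable after dewaxing and staining, so no recutting is needed.

The calculation follows from how the images form. Recorded brightness is approximately the tissue's scattering multiplied by the local illumination. A blurred, normalized diffuser image D estimates that illumination, so the corrected profile at each pixel is S(φ) = I(φ)/D(φ), where I is the raw brightness and φ is the lamp's position.

A fiber scatters mainly perpendicular to its length. One lying in the section plane at angle θ therefore produces peaks near φ₁ = θ − 90° and φ₂ = θ + 90°. Adding these cancels the offsets, giving θ = (φ₁ + φ₂)/2, modulo 180°. Crossing bundles each contribute a pair, so she should apply the formula to each pair separately.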